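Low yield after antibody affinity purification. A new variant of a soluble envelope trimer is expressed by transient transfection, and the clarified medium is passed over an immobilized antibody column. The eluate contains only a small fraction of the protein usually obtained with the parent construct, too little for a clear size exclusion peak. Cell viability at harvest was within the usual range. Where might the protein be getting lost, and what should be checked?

The two main possibilities are that the variant is poorly secreted or that the column antibody no longer captures it. Suspect capture first if the changes are near the epitope or the antibody is trimer specific, such as PGT145. Otherwise, poor expression or folding is likelier. Normal viability says little about either.

Run a Western blot of the cell pellet, medium, flow-through, eluate and a little boiled resin, using an anti-tag or polyclonal antibody, with the parent alongside.

If there is little protein anywhere, verify the plasmid sequence and repeat a small transfection with fresh DNA. Protein mainly in the cells suggests misfolding, so try expression at 32 °C, add stabilizing mutations or revert changes individually.

Protein in the flow-through points to a lost epitope, poor assembly or a worn column. If the parent still binds, switch to another antibody, such as 2G12 for HIV Env, or to Galanthus nivalis lectin. Follow with size exclusion and negative stain, since both also capture non-native forms. For cleaved constructs, check processing and adjust the furin plasmid, usually one part to four of Env.

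Protein left on the resin needs longer or stronger elution. Fragile variants can also precipitate in acid, so use 3 M magnesium chloride and exchange the buffer promptly.

Keep the flow-through cold, because lectin may still rescue this batch.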